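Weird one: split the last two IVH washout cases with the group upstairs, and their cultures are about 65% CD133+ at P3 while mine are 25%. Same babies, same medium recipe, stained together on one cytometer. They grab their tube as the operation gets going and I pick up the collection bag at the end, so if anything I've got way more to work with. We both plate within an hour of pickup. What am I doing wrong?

Probably nothing at the bench. You're getting a different sample. Their tube is presumably ventricular fluid drawn before irrigation, while your bag is lavage, which tends to give a much lower CD133 fraction despite its volume. Expansion to P3 doesn't close that gap. The reason is uncertain, but shed progenitors may collect in the standing fluid and leave with the first draw. Your cells have also been sitting in the bag during the operation, which your hour from pickup doesn't count.

Next case, ask the surgeon for the first aspirate before irrigation and split it with upstairs. Don't top it up from the bag, as that would probably lower purity. Have both labs culture some bag fluid separately, stain a little of each fresh for CD133, CD45 and viability, and compare again at P3. If purity follows the sample, switch to the early tube. If it follows the lab, compare coating, growth factor lots, seeding density and confluence at passage. Should the first aspirate be too small to share routinely, ask for a vial of their P1 cells. The earliest washings, sent straight out in a separate tube, are a backup but may still give lower purity.

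Your current cultures may be rescuable. Check CD45 and SOX2, then sort live CD133-positive, CD45-negative cells and replate at around 50,000 per cm², keeping an unsorted flask as insurance. Note which fraction each line came from, since sorting won't necessarily make yours equivalent to theirs.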